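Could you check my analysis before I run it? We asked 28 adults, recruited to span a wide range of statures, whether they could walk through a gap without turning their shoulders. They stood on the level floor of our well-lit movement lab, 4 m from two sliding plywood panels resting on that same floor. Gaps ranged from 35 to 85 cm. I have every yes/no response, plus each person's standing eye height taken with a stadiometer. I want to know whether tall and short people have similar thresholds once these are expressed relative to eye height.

Divide by the eye heights you already have.

The denominator needs more care when people judge a photographed or rendered scene, particularly one whose floor is raised between conditions. Their perceived eye level can then sit far from the vanishing point and shift with the depicted floor, so it has to be measured in each scene. Your participants viewed physical panels on the floor they were standing on. There was no picture in which to locate themselves and no floor offset to subtract, and the stadiometer gives the body dimension you are asking about.

1. Fit a logistic curve to each person's yes responses against gap width, and check that the tested gaps span the transition.
2. Take the 50% point as that person's critical width.
3. Divide it by their standing eye height, with both in centimeters.
4. Regress critical width and the ratio separately on stature, and report each slope with its confidence interval.

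If thresholds are proportional to eye height, critical width will increase with stature while the ratio stays about level.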